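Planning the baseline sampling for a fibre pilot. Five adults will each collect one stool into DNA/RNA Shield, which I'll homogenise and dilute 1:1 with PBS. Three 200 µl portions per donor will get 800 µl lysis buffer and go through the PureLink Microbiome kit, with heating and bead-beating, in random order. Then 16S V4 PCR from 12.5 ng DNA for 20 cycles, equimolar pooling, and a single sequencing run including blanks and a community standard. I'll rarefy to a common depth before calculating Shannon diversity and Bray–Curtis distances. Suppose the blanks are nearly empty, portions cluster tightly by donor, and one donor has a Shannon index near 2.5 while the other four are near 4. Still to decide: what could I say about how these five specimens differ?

If I ended up describing these specimens wrongly despite clean blanks and tight clusters, the cause would have to be something repeated in every portion from a donor. Extraction bias is my first candidate. The kit might open some organisms less efficiently than others, triplicates would share that error, and a community standard would only test its own members outside a stool matrix.

Could that create this gap? Assuming natural logarithms, Shannon values of 2.5 and 4 correspond to about 12 and 55 equally abundant taxa. Extraction would have to hide much of one donor's community, or greatly inflate a few members, while sparing the other four. Bias can affect different communities unequally, but these portions all go whole into the same lysis buffer, with heat and bead-beating, in random order. I would expect another kit to shift proportions and move Shannon by perhaps a few tenths, as a rough estimate. Erasing a difference of 1.5 is unlikely.

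I also wonder about a bloom before preservation, which would lower evenness in all three portions and leave the controls untouched. That needs substantial time for growth, and collection straight into Shield removes most of the opportunity. I would only pursue it if that specimen had been preserved late or poorly mixed.

So I would say that the five specimens have reproducibly distinct 16S profiles, with Bray–Curtis differences between specimens exceeding technical variation, and that one has markedly lower Shannon diversity under this protocol. The abundance table and rarefied richness will show whether that reflects fewer taxa, dominance by a few, or both. One stool each does not establish a lasting trait of the donor, poor health or a likely response to fibre. These are sound baseline measurements, and I would keep the same workflow for the follow-up samples.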